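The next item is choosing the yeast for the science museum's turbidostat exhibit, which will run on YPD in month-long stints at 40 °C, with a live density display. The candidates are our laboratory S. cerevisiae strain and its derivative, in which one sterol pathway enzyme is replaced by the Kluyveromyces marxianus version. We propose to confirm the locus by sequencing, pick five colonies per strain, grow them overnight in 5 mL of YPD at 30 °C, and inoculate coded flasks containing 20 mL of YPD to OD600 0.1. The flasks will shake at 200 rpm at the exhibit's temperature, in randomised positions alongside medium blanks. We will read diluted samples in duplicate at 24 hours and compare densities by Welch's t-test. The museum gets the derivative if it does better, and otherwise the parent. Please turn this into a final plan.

What will be setting the density at 24 hours? From OD600 0.1, six or seven doublings bring us close to glucose exhaustion. If one strain doubles every two hours and the other every three, both could be there before we look, and we would be comparing yield from a fixed ration of sugar. The turbidostat keeps supplying fresh medium, so what matters there is how fast the cells can keep dividing. We risk calling a tie and sending the worse strain.

Admittedly, 40 °C is near the limit for many laboratory strains, so ours may never exhaust the flask. But then cells raised at 30 °C might manage several divisions on the sterols and proteins they brought with them before stalling. We can't tell which will happen, and simply reading earlier could reward a strain that fails on the second day.

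Could oxygen mislead us, given that sterol synthesis needs it? It might in dense cultures, but probably not in dilute, shaken ones. Evaporation and uneven heating should not favour either strain with positions randomised, and five colonies each should reveal an advantage large enough to matter to the museum.

So we will make the comparison on sustained growth rate. We sequence the locus, grow five overnights per strain at 30 °C, and start the coded, randomised 20 mL flasks at OD600 0.1, 40 °C and 200 rpm, with blanks. For 72 hours we dilute into prewarmed YPD as needed to stay below about OD600 1, diluting more deeply before each night. On the final day we take duplicate readings hourly for eight hours, fit log density against time, and apply Welch's test to one rate per flask. The museum gets the derivative if it is faster and otherwise the parent, unless both have stalled, in which case neither suits a month at 40 °C.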